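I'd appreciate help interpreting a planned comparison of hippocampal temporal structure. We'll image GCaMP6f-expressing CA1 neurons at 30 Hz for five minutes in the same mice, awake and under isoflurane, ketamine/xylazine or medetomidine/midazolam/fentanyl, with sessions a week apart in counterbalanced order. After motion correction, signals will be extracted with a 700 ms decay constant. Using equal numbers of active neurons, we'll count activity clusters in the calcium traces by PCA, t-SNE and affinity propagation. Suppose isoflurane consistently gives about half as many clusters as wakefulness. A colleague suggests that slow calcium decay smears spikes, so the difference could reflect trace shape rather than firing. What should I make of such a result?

Your colleague is right that GCaMP6f blurs spikes, so patterns differing only over tens of milliseconds will merge. But you use the same indicator, mice, frame rate and extraction settings in every state. That shared blur limits what you can resolve, and it gives different outputs only if the underlying activity differs or the blur itself changes.

So would it really cancel? Anaesthesia can cool the brain and alter calcium handling, lengthening transients while your 700 ms constant stays fixed. With body temperature maintained, my rough expectation is a change of tens of percent at most. To halve the cluster count by smearing alone, you would probably need something like a doubling or more of transient duration, which would be obvious in isolated events. Distinct groups of neurons firing seconds apart would otherwise remain distinguishable. I think this is an unlikely explanation for the whole effect.

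The other thing that doesn't automatically cancel is signal quality. Isoflurane can give sparser, smaller transients, while awake recordings contain more movement. Equal neuron numbers remove an important sampling bias, and motion correction helps, but neither equalises event counts. Fewer events would still be a real difference in activity, although they would affect whether you could claim altered organisation beyond a change in rate.

I would read the result as a real reduction in the diversity of CA1 activity patterns under isoflurane, at the timescale calcium imaging resolves. Keep the clustering settings consistent and treat the count as a relative measure, since it depends on those settings and is not a literal number of cell assemblies. You can answer your colleague from the same recordings by comparing isolated transient decays and repeating the clustering on deconvolved activity. I expect the reduction to persist.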